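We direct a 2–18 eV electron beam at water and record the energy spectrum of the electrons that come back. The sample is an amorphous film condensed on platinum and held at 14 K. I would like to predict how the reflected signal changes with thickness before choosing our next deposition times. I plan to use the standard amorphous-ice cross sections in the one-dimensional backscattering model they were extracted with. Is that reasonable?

Yes, go ahead. Ice elastic values cause trouble when carried into simulations of liquid water, where they scatter too weakly and stretch thermalization distances. That calls for liquid-derived mean free paths and angular distributions, although results vary among laboratories. Your target is amorphous ice at 14 K, analyzed with the model that produced the tables, so neither the phase nor the geometry has changed. Use the values unscaled, keep their original angular convention, and calculate the signal at each thickness. Check one prediction against a film of known thickness as you normally would.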